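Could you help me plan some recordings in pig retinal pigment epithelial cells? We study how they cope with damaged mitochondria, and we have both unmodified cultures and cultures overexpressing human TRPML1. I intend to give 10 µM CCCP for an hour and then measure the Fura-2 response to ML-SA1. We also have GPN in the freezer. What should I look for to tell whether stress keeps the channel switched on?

Use the GPN too, and look for the two responses to move apart. You might expect an open channel to empty lysosomes and blunt everything. With partial emptying, however, oxidant-enhanced gating can more than repay the lost driving force. I would expect GPN to evoke less and ML-SA1 to evoke more, even in your overexpressing cultures.

Start with an agonist dilution series in each culture and select a concentration giving a clear but modest response. Prepare four sets of sister coverslips, pairing CCCP or vehicle with either probe. Record without external Ca²⁺, adding 1 mM EGTA. Measure each peak above baseline, then normalize CCCP to vehicle within each probe.

Reduced GPN and increased ML-SA1 responses would support a persistently active channel. If both decline, heavy depletion may be masking that activity.

I cannot give you an effect size for pig cells, and GPN is an imperfect store gauge because the ER can contribute. Follow up by patching endolysosomes. Look for raised basal current in overexpressors, largely prevented by 5 mM N-acetylcysteine, and stronger agonist currents in unmodified cells.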